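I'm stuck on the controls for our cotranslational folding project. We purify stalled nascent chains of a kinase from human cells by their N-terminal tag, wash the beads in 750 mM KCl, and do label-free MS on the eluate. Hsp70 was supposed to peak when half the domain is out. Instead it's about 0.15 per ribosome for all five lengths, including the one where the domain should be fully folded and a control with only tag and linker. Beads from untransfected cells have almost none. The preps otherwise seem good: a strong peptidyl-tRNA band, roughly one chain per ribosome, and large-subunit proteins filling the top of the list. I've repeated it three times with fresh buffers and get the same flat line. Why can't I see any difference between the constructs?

Most likely the wash removes the Hsp70 you care about, and it may also create the constant background. High salt can strip the 40S while leaving peptidyl-tRNA on the 60S, probably exposing flexible ribosomal segments that Hsp70 treats as substrates. Large-subunit proteins topping your list would fit that. Untransfected beads carry no ribosomes, so your real baseline is the tag and linker construct. Nothing exceeds it, so don't count the 0.15 as chain binding.

Check your existing data first. Divide each protein's iBAQ by the 60S mean, and plot each Hsp70 paralogue separately using unique peptides. Depleted 40S proteins together with recovery of eIF6, which binds free 60S, indicate an exposed interface.

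I'd consider three causes, and the first two can act together:

1. Hsp70 binds something common to every construct, such as the exposed 60S, tag or linker. To locate it, try crosslinking MS on the eluate (1 mM DSBU, one hour, 25 °C, in HEPES with 100 mM KCl and magnesium). Links to interface proteins such as eL24, with none to the chain, suggest ribosomal background, provided the chain crosslinks elsewhere. Links to the tag or linker suggest changing those.
2. Specific binding is lost during lysis and washing, since Hsp70 lets go when it rebinds ATP. Deplete ATP at lysis with about 20 U/mL hexokinase and 20 mM glucose, add 1 mM ADP, and wash quickly in the cold with 150 mM KCl and 10 mM magnesium.
3. The chains aren't in the states you designed. The tunnel hides 30 to 40 residues, and kinase domains can remain unfolded near the ribosome. Check by limited proteolysis and extend the lengths if needed, although this alone wouldn't explain the control.

Next, take just the tag-only, half-domain and full-domain constructs. Lyse with ATP depletion and split each between 150 and 750 mM washes, checking that low salt retains the 40S. Give a third portion a low-salt wash with 2 mM Mg-ATP, which should release Hsp70 from any substrate, including a ribosomal protein. A half-domain peak that appears at low salt and disappears with ATP is your answer. If it survives both salt levels, ATP in the lysate was the problem. If everything stays flat, Hsp70 may still engage in cells, so crosslink them before lysis with about 1 mM DSP, after which you can wash hard.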